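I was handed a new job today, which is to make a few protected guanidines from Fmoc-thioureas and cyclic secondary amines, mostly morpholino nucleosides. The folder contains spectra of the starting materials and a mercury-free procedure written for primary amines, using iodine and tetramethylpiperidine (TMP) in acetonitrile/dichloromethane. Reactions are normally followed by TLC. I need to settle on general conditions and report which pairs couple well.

A rushed report would count a vanished thiourea spot as success, or blame a poor yield on the substrate, when the base had consumed the intermediate. I think of TMP as too crowded to react, yet it has an NH and rivals a morpholino for the carbodiimide. Its adducts would be my main impurities, recognizable at thiourea + 107.16 Da.

Could I just use less? That still leaves a rival nucleophile present. I need a tertiary amine. DABCO makes a dark precipitate with iodine, so I will take N-ethylmorpholine. My instinct is to skimp on base around Fmoc, but Fmoc tolerates this one, and a big excess gives more product.

I will start with 1.1 equivalents of amine, add 1.2 of iodine and 10–20 of N-ethylmorpholine, and put the thiourea in last at room temperature. The solvent will be dry dichloromethane alone, as the thymine monomer will not dissolve in the old mixture.

I will judge each pair by isolated product of the correct mass. Precedent is narrow beyond thymine and adenine morpholinos, so every other partner gets a pilot.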